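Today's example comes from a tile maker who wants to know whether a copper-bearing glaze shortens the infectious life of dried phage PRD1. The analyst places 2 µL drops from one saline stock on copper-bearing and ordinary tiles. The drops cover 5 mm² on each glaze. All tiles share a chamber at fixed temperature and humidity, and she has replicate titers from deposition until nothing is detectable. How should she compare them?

Before trusting identical drops, ask whether they made equally dense deposits. When liquid beads on one material and spreads on another, the same dose ends up on different areas. The more crowded deposit stays detectable longer, and we can mistake geometry for chemistry. In that situation we would have to match infectious units per wetted area.

Now look at her footprints. Both are five square millimeters. She used one stock and one volume, so concentration times volume divided by area is the same on both glazes. Her inocula really are equivalent, and the ordinary comparison is right. She has no need to adjust concentrations or repeat the run.

So she takes the titers she already has and fits log titer against log time, leaving out time zero and allowing the lines to curve. She finds where each crosses the same detection limit and reports those times with confidence intervals, along with the starting density. If the copper glaze gets there clearly sooner, she can attribute that to the glaze, for this phage under these chamber conditions.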